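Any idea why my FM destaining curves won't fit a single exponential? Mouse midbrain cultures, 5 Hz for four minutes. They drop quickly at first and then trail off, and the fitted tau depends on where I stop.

Most likely nothing is wrong. Readily releasable vesicles go first, then release slows as replenishment becomes limiting and recycled, unlabelled vesicles dilute the stained ones. Midbrain cultures also mix dopaminergic, GABAergic and glutamatergic boutons, whose different rates won't average to one exponential.

Check that your fit includes a free offset, since residual staining makes tau depend on the window. Then run an unstimulated control and correct for any bleaching or washout. If individual boutons fit well but their average doesn't, the cause is heterogeneity.

Next time, finish with two rounds of 90 mM potassium to measure the unreleasable floor. Subtract it and report half-time and fraction lost over a fixed window. Use two exponentials only if both taus stay stable when you change the endpoint.

Dye lingering after fusion may also slow destaining, though evidence is mixed. Before treating these as exocytosis rates, check whether the scavenger Advasep-7 (1 mM), flowing throughout stimulation, speeds them up.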